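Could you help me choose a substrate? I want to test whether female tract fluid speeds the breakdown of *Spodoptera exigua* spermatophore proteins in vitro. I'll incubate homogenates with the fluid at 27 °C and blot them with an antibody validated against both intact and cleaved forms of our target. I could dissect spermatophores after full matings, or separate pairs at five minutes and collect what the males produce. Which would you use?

One might fear that fragments would escape detection, but your antibody recognises them.

What matters more is whether the starting material has already received the treatment. When it has, the baseline includes some of the effect, and adding more may seem to do little. A dissected spermatophore has formed in female secretions and may carry them into your tubes. You could underestimate what her fluid does, or dismiss it altogether.

Take your second option. It sounds as though it would give a stunted specimen, but these males go on to complete the spermatophore once the female is gone. Part virgin pairs gently at five minutes, keep each male in a clean container, and collect when it is finished. Use a few pilot pairs to learn the timing, and snap-freeze after the same short delay.

Then split each homogenate between female fluid and buffer alone, adding inhibitors only when you stop the reactions. That buffer control is essential, because at least one accessory gland protein is cleaved in external spermatophores, implicating the male's own proteases. Attribute to her fluid only the breakdown that exceeds it.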